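A fluorescent wall-binding protein is meant to show which bacteria it recognises by lighting them up. Microbiologists may add EDTA to improve its access, yet some species that label untreated then go dark. Possibly the treatment removes the surface layer bearing the sites, or metal ions needed for binding. I mention this because it shows how preparation can manufacture a negative result.

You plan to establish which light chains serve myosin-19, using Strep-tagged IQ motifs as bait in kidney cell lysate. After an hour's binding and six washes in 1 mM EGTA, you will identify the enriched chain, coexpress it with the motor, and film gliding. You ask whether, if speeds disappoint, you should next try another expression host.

Before changing hosts, consider that you will have excluded candidates because they were absent after one kind of processing. Anything held insecurely can be lost on the way, and then looks just like something that never bound. Calmodulin is your dark species, probably released during those six washes. You would assign all three motifs to the regulatory light chain, and blame the host for a motor you had left unfinished.

The comparison has a limit. The microbiologist can trust untreated cells, whereas you shouldn't simply abandon your chelator: calcium improves calmodulin recovery with myosin-19, but slows gliding.

Your pulldown identifies the most tenacious chain. It can miss calmodulin altogether, even though reconstitution points to two calmodulins per motor in EGTA. So compare pulldowns in 1 mM calcium and 1 mM EGTA, each against bait without the motifs. Next, add back each chain, separately and together, in EGTA, going up to 10 µM calmodulin. Expect calmodulin to restore speed and surplus regulatory chain to oppose it. If so, keep your host, coexpress both, and include free calmodulin from purification onward.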